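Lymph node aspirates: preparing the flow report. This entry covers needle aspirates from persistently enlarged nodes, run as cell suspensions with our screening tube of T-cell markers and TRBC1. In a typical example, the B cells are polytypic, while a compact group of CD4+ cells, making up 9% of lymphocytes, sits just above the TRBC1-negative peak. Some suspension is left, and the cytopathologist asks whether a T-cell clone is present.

1. Report the group provisionally as "TRBC1-dim, 9% of lymphocytes, possibly artefactual and indeterminate for clonality". Staining with TRBC1 alone often creates such groups in benign specimens, so even "clone of uncertain significance" overstates the evidence.
2. Remove γδ events and redraw the gate using markers such as CD3, CD4, CD5 and CD7. Cells chosen for their TRBC1 intensity will inevitably look uniform for it.
3. Restain the suspension with TRBC1 and TRBC2 together, so that each isoform is seen directly. Acquire 200 or more gated events.
4. Confirm that background T cells form two distinct clouds, because poor separation makes the counts unreliable.
5. Divide the TRBC2-positive count by the TRBC1-positive count. Values outside 0.18 to 5.7 indicate restriction, as one isoform then exceeds 85%. Verify these limits on local controls, since experience with them is limited.
6. Use cytoplasmic staining if surface CD3 or TRBC remains weak, because the receptor may be detectable inside the cell. Record absence of both isoforms as aberrant loss.
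7. If cells run out, consider TCR gene rearrangement testing when clinically warranted, because a clone remains possible.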